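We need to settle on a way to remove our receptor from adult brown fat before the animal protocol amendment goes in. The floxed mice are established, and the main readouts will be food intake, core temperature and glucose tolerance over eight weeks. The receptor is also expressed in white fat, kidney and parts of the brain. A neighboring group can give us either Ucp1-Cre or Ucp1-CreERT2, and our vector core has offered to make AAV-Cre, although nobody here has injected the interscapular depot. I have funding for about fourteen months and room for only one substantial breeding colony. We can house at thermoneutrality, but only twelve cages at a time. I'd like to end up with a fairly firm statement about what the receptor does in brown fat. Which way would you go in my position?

I'd take Ucp1-CreERT2. It gives adult deletion across brown fat depots, whereas constitutive Ucp1-Cre allows developmental compensation and can act in brain and kidney, which would confound your readouts.

- Breed Cre-positive flox/flox mice to flox/flox mates, allowing six to seven months to reach adult cohorts.
- Meanwhile, survey organs and brain sections from one small, identically induced tdTomato reporter cross. This driver is highly selective but can recombine in a few choroid plexus cells, which hypothalamic qPCR would miss. Any effect there is uncertain, so check whether that tissue expresses your receptor.
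- Pilot tamoxifen at 75 mg/kg daily for five days at room temperature, when Ucp1 is well expressed. Measure deletion in brown fat, inguinal fat, kidney and hypothalamus, and test each red site separately for your recombined allele, since reporters can recombine more readily.
- Give Cre-negative littermates tamoxifen too, add a small Cre-only group, and wait three to four weeks for its metabolic effects to subside.
- Run the main study at room temperature with about 10 to 12 mice per genotype and sex. Use the thermoneutral cages for two balanced cohorts of six versus six, singly housed for food intake and acclimated for two weeks.
- Recheck deletion at the end, because newly formed adipocytes will retain the receptor.

Put AAV-Cre in the amendment as a fallback. It becomes the better choice if brain or kidney deletion could explain your readouts, but needs injection practice, an adipocyte promoter and checks for liver spread.

With clean validation, you can attribute the phenotype to the receptor in adult UCP1-expressing adipocytes, and mainly to brown fat if inguinal deletion is minimal. Report the tissues tested, naming the choroid plexus as a possible exception unless you've cleared it.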